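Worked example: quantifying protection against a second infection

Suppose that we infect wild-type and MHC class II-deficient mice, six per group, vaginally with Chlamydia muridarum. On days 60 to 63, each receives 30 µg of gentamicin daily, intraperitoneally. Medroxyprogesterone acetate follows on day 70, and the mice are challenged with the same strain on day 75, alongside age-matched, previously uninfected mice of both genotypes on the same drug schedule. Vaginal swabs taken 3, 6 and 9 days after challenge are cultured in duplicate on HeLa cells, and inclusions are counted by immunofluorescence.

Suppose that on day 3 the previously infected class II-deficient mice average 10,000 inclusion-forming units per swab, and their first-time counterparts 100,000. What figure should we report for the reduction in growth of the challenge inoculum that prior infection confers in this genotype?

The arithmetic gives a tenfold drop, but I need to know whose organisms are being counted. Rechallenge assays were built around immunocompetent mice, which clear genital C. muridarum in roughly a month, so later shedding comes from the challenge. Class II-deficient mice lack the CD4 response needed for clearance and keep shedding for months.

Could the antibiotic rescue that assumption? Gentamicin enters cells poorly and is routinely included in media used to grow Chlamydia. Four small doses are very unlikely to cure these mice, and progesterone may increase their shedding again. To matter, the old infection need only contribute a few thousand units per swab, and it could plausibly supply all 10,000. Culture cannot distinguish two infections with the same strain. Any suppression of the newcomer could also reflect ongoing inflammation rather than immune memory.

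I would therefore report no figure for protection, only that total shedding was tenfold lower in mice that were probably still infected. The apparent 90% does not measure the reduction in challenge growth. I would repeat with a curative doxycycline course and washout, confirm negative cultures after progesterone, and include previously infected, mock-challenged mice. A marked challenge strain would allow its growth to be counted directly.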